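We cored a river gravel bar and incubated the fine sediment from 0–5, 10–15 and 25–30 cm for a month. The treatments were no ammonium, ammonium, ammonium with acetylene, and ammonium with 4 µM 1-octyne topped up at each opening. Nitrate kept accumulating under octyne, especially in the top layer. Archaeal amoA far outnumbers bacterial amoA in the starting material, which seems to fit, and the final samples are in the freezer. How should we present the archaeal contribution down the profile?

Measure amoA in those final samples before attributing any of this nitrate to archaea. The crucial comparison is bacterial amoA before and after octyne treatment. An increase, together with your nitrate production, indicates that bacteria kept oxidizing ammonia.

Topping up does not guarantee inhibition. If bacteria retain half their activity, a layer with no archaeal activity will look about half archaeal. Weaker inhibition near the surface could thus explain your profile. Evidence for such escape is limited to gene counts and modeling, and its cause is untested, so try several doses on any spare fresh sediment.

Abundance cannot settle the matter, since numerous archaea may oxidize little ammonia. If they grew equally well under acetylene, their growth was probably unrelated to nitrification.

Where bacteria grew under octyne, fit a two-population Monod growth model to nitrate and gene counts across all four treatments. Give each depth its own fraction of bacterial activity surviving octyne. Present that fraction beside the archaeal share, calculated as integrated archaeal oxidation divided by total oxidation without inhibitor, and flag any poorly fitted depth.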